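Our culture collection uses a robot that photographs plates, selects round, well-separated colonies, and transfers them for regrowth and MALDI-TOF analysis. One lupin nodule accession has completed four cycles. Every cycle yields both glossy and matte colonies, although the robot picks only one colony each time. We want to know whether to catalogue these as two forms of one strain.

The camera selects colonies without seeing what founded them. Two attached organisms can produce one round colony, so every cycle may transfer both. Recurrence therefore cannot establish dimorphism, and a useful test must break the attachment first.

Vortex one colony in buffer with sodium deoxycholate for five minutes at maximum speed. The dose is unsettled, so compare dilute concentrations with plain buffer and choose one sparing both types. Plate dilutions, allow at least a week, and regrow each type. Lines that breed true and differ in DNA fingerprint need separate catalogue entries.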